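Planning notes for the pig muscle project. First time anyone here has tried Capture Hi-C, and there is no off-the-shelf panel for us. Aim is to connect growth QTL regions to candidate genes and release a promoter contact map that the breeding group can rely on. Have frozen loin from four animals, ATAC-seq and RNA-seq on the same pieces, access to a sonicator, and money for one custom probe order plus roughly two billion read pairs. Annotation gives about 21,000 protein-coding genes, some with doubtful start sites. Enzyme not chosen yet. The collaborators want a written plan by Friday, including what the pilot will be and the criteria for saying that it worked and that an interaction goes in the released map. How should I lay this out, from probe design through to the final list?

I'd write it as five stages, testing libraries before spending the single probe order.

- Design: Choose DpnII for resolution within QTL, with HindIII as the alternative if depth per fragment matters more. On Sscrofa11.1, place repeat-screened 120-mers at both ends of promoter fragments. Use the RNA-seq and ATAC-seq to correct doubtful starts, baiting both candidates when unsure.
- Library pilot: Pulverise spare loin frozen, fix in 2% formaldehyde for ten minutes, isolate nuclei and perform in situ Hi-C, shearing to about 400 bp. Nuclei recovery is the main risk. Sequence two libraries to 10 million pairs each, requiring over 50% valid among mapped pairs and over 60% cis before ordering.
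- Capture pilot: Sequence two captures to 50 million pairs each. Require over 50% of valid pairs on bait, under 20% duplicates and 90% of baits covered. If complexity is low, make more libraries. Don't require exact loop overlap, since sparse counts shift calls even between good replicates.
- Production: Allow about 450 million pairs per animal, and process with HiCUP and CHiCAGO using 5 kb bins. Also call animals separately, reporting agreement both exactly and within about 20 kb. Agreement varies between callers and labs, so check that tolerance against your nearest-call distances between animals.
- Release: Include cis contacts with a joint score of at least 5 and reads in three of four animals. Flag those called within the tolerance in every animal as reproducible regions, too coarse to pinpoint enhancers. Require distance-matched ATAC enrichment across the map, and validate several QTL links by 4C-seq.

Agree these working thresholds beforehand. The release should list failed baits and explain that adult loin contacts nominate genes without proving causality.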